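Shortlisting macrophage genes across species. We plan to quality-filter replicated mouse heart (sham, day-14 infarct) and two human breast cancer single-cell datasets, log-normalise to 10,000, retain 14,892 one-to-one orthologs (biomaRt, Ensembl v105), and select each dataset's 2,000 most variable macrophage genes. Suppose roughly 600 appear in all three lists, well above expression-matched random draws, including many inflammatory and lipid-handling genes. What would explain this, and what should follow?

Let's put the numbers up first. Each list takes 2,000 of 14,892 genes, or about 13%, so three independent lists would share about 36. If only roughly 8,000 genes are expressed well enough to qualify, that rises to 125. We have 600, and the expression-matched draws already tell us that abundance alone does not explain it.

Could the ortholog database have created the excess? It would need to mispair hundreds of genes, and do so in a way that matched variable genes with other variable genes. One-to-one mouse and human assignments largely agree between resources. Allowing, roughly, a few percent disagreement, we would move tens of our 600. Excluding complicated families, including some chemokines and MHC genes, mainly costs us candidates.

What about the time spent preparing the cells? Warm digestion typically takes 30–60 minutes, while FOS, JUN and some cytokine transcripts rise within 15–30, so all three datasets could share a handling response. Such signatures run to roughly one or two hundred genes. Even if all were in our overlap, about 400 would remain, and brief stress would poorly explain a coordinated lipid-handling programme. We should flag those genes when choosing individual inflammatory candidates.

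The likeliest explanation is therefore that macrophages in both species and tissues vary along conserved programmes, including inflammatory, monocyte-like states and lipid-handling, phagocytic states. The 600 make a reasonable shortlist, although variability alone does not tell us which way a gene changes in disease. Next we should use them to align and cluster the macrophages, checking that the same genes vary together within each dataset and across animals or patients. We can then compare infarct with sham at the animal level, identify the matching tumour populations, and prioritise markers of shared states for confirmation in intact tissue sections and functional testing.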